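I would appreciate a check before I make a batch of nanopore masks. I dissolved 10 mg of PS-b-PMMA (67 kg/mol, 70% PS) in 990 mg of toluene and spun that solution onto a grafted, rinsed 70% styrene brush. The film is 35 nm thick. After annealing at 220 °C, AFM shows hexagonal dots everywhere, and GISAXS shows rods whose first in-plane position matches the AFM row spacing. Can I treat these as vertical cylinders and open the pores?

Yes, go ahead with the standard process. A brush with about 70% styrene is the usual choice for standing PMMA cylinders, and both measurements fit that reading.

The rule becomes unreliable when a film holds a large fraction of homopolymer near 1 kg/mol. Those chains probably gather at the substrate, and cylinders can then lie flat on this very brush. Your solution contained just copolymer and solvent, so that cause is absent. At 70% PS, the neat copolymer should also form cylinders, leaving little reason to read the dots as spheres.

1. Take the first in-plane peak as q*. The row spacing is 2π/q*, and the distance between cylinder centers is 2/√3 times that value.
2. Expose one piece to deep UV at your usual dose, develop it in acetic acid, and rinse it with water.
3. Inspect the pores by SEM, including a cleaved edge as a routine check of their depth.
4. Clear the brush from the pore bottoms with a brief oxygen plasma, then process the remaining wafers the same way.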